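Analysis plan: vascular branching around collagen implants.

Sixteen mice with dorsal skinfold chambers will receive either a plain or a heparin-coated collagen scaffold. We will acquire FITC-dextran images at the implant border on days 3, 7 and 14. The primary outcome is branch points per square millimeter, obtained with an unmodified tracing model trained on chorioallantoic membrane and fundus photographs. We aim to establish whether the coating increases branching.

Before comparing groups, we will audit the thickest vessels. Such a model can trace one broad venule as a network and count single forks repeatedly. This adds little length but can inflate counts up to about tenfold, so neither matching lengths nor convincing overlays will qualify as validation. That magnitude rests on limited evidence and will not serve as a correction factor.

Capillaries will be excluded from both methods. For each group and day, one rater will mark junctions in the widest-vessel regions and one fine-vessel region before viewing any output. The rater will then enlarge the overlays, requiring one centerline per lumen and one marker per fork. False junctions within vessels, duplicates, artifacts and misses will be recorded separately.

For matched regions, we will calculate automated/manual ratios and plot manual minus automated against their mean, for branches and length separately.

Automated counts will support relative comparisons only if false junctions are uncommon and both errors and ratios are similar across groups and days. Otherwise we will count manually, since dilation around a scaffold could mimic sprouting.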